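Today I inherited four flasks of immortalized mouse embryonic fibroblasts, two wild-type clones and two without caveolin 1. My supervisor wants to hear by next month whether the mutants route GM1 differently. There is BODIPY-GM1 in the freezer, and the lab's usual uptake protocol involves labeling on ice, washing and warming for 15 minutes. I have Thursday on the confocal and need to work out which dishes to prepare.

If I follow only the usual protocol, I could get identical pictures despite a real defect. Caveolae pinch off slowly, so other pathways probably account for most early entry. I need hours of lipid excess, which a longer chase alone cannot supply.

My main dishes will therefore stay in 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C. After washing, they get 1 hour in warm probe-free medium, with 20 nM LysoTracker Deep Red near the end. I will image live, subtract background, and take lysosome-masked BODIPY over whole-cell BODIPY, shifting one channel to gauge chance overlap. Spare dishes go to flow cytometry for retention. Ice-only and 15-minute dishes are my controls, and I expect those to match.

I am looking for mutants that trade the perinuclear pool for bright lysosomal puncta and keep more probe. Other groups' results are mixed and the evidence is mostly qualitative, so I must check both clones and try restoring caveolin 1. Unlabeled GM1, probe metabolism and cathepsin activity come next. Whatever I find will describe overloaded cultures only.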